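Seeing stronger receptor signals in brain sections given fresh S-nitrosocysteine than in those given spent stock, a hasty reader would conclude that the fresh compound stimulates those receptors. It actually inhibits some of them. The spent stock simply can inhibit far more, probably through unidentified products of decay.

Likewise, in RNA interference screens, a supposedly neutral RNA can reduce reporter expression, perhaps by silencing an unintended gene. A test RNA that reduces it less would seem to raise it. In each case, an active reference can reverse the apparent sign of an effect.

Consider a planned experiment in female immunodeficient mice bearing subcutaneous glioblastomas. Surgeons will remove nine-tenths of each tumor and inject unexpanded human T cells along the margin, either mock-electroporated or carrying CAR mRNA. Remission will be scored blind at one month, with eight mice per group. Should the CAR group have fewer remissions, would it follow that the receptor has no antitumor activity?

This comparison also treats a complex preparation as zero. If that preparation works well, a treatment must approach perfection merely to draw level. The mock cells occupy the position of the spent stock or neutral RNA, so a receptor that speeds early killing could appear useless or harmful. The late shortfall might be real or chance, but it cannot show that early killing was absent.

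After surgery this complete, unexpanded T cells lacking a CAR can eradicate about 80–100% of tumors. The data are few, and the reason remains open. To test the receptor, make burden during days 2–8 the primary outcome, comparing changes in log bioluminescence with same-donor mock cells. Consider a five-day expansion to reduce background remission, and confirm the window beforehand unless giving two expanded doses, the regimen on which it rests.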